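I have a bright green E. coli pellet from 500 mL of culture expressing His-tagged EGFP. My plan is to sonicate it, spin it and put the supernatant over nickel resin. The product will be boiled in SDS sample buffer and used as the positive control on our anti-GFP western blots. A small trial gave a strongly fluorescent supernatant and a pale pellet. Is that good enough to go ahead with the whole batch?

Yes, go ahead. A glowing supernatant after sonication needs caution when it is used to judge or rank solubility. Fluorescent proteins can stay bright while aggregated, and sonication can carry that material into the supernatant. For such a question you would measure extraction in a mild detergent such as B-PER, without sonication. Labs disagree about that effect, so you would also check it by lysing a split culture both ways.

Your protein is going to be boiled in SDS as a blot control. You only need to recover it, and nothing depends on whether it was dissolved inside the cells. Sonication suits that purpose.

Resuspend the pellet in binding buffer and sonicate in short bursts on ice. Clarify the lysate, load the resin, wash, and elute with imidazole. Confirm a band near the expected size by SDS-PAGE, measure the concentration, and blot a dilution series to find a loading that does not saturate the signal. Then freeze small aliquots. Your trial shows that the protein is released, which is all you need from it.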